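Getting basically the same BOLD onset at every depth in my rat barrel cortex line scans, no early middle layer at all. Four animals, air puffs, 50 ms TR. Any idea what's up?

My best bet is depth mixing, since the middle layer's lead is only a few hundred milliseconds. In order, I'd check:

1. Signal leaks in, or the line is tilted. Image with phase encoding and saturation on, then adjust the bands and align perpendicular to cortex, centred on the EPI activation and avoiding large veins.
2. Your analysis hides the lead. Fixed thresholds favour large surface responses, so fit each depth's initial rise, unsmoothed, and align animals by depth before averaging.
3. The puff causes artefacts. Changes within about 200 ms suggest motion, so repeat with the nozzle aimed away.
4. Anaesthesia blunts the response. If you're using isoflurane, try medetomidine.

Start by bootstrapping existing trials: onset uncertainty above roughly 100 ms calls for more averaging. Failing that, try electrical whisker pad stimulation.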